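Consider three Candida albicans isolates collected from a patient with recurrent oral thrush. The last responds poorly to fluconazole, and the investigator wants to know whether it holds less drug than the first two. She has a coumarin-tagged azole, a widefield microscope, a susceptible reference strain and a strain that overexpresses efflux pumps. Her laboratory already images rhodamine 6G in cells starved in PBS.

Load the azole in rich medium. Under rhodamine conditions, in PBS with or without glucose, even susceptible cells can stay dark and appear resistant, probably because visible accumulation requires growth. Dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe for two hours before washing in PBS. Interpret a dark isolate only if the susceptible reference labels alongside it. Check the timing with a time course, because the probe is an active drug and longer exposure can increase its own uptake, probably by damaging membranes.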